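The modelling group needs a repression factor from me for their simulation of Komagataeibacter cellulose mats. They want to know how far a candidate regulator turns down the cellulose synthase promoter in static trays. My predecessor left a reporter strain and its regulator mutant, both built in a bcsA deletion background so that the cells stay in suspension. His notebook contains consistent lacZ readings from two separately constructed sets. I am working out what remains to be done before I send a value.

The simulation describes cells that make cellulose, and none of his strains do. The bcsA deletion drops out of the ratio only if it does not interact with the regulator mutation. An interaction could make almost no repression look about twofold, and separately constructed strains would repeat it faithfully.

So I need wild type and regulator mutant with intact cellulose genes and the same single-copy reporter. I will grow them beside his pair in static trays, matching the modelled medium and temperature. I will homogenise mat and liquid together and check biomass against total protein, since leftover cellulose makes OD600 unreliable.

The modellers will get the intact pair's mutant-to-wild-type ratio, its confidence interval and the absolute difference. If the ratio is near one, they should model no substantial repression.

Separately, I will test the regulator-by-bcsA interaction with a two-way ANOVA on log activity. The evidence behind my concern is thin and comes from another organism. If the two ratios agree within a narrow interval, his strains will do for this promoter and condition.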